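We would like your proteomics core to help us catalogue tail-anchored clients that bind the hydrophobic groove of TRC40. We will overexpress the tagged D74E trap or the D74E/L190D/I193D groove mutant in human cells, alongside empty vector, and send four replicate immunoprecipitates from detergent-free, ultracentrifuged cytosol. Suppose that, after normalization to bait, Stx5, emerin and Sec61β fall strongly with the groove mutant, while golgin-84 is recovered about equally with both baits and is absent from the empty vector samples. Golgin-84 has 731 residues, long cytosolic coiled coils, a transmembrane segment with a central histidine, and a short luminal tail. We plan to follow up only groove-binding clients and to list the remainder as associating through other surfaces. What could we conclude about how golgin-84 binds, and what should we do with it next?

Absence from the empty vector samples argues against bead background, and ultracentrifugation makes recovery on membrane fragments unlikely. The fall in three other clients shows that the mutations work, but not that they exclude every transmembrane segment.

Golgin-84 could bind another surface, directly or through a partner, using its coiled coils. However, two substitutions leave much of the groove intact. A segment with a central histidine might tolerate the introduced aspartates, or even interact with one, while coiled-coil dimerization might strengthen retention. These are possibilities only.

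Equal recovery also need not mean equal affinity. Assuming 1 µM free bait, a hundredfold weakening from a dissociation constant of 1 nM to 100 nM changes the bound fraction from 1000/1001 to 1000/1100, or roughly 100% to 91%. Starting instead at 100 nM, the same weakening gives 1000/11000, or 9%. The outcome depends on unknown affinities, and a trap may not reach equilibrium, so these data cannot distinguish groove binding from binding elsewhere.

The supported conclusion is only that golgin-84 associates with TRC40 in a manner insensitive to L190D/I193D under these conditions. Because it is tail-anchored and recovered from membrane-free cytosol, its hydrophobic segment probably needs shielding, for which the groove is the natural site.

Golgin-84 should therefore stay in the follow-up as an unresolved candidate. The next experiment is to compare full-length protein with a version lacking the transmembrane segment, using both baits and normalizing recovery to soluble input. Retained binding would support another surface, whereas loss would establish dependence on the anchor and favour the groove, without proving direct contact. Loss is the expected result, with moderate confidence.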